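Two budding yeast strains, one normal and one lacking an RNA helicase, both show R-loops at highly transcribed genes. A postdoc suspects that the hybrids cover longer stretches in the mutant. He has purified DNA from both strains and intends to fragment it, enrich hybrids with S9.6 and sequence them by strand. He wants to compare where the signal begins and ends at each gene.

**1. Which enzyme should prepare the DNA, and why?**

He should choose mung bean nuclease, which degrades the displaced strand and cleaves junctions but leaves most hybrid recoverable. Restriction enzymes could conceal a length difference within one fragment. S1 is no safe replacement, because its misplaced boundaries and less faithful strand-specific signal would distort the spans he is comparing.

**2. What does he do at the bench?**

He digests equal DNA amounts with 5 U in 100 µl overnight at 37 °C. Phenol-chloroform extraction, sonication to about 250 bp, S9.6 capture and single-stranded library preparation follow. Recurring read starts mark the edges. Since the dose originates with Arabidopsis DNA and TaKaRa enzyme, he first tries neighboring doses, seeking crisp edges with known peaks retained.

**3. What would make a difference believable?**

Signal should vanish after RNase H pretreatment. Peaks should agree in locus and strand with parallel restriction libraries while ending at restriction sites much less often, and a synthetic junction should map correctly. Even then, a wider peak describes the population and does not prove that individual hybrids are longer.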